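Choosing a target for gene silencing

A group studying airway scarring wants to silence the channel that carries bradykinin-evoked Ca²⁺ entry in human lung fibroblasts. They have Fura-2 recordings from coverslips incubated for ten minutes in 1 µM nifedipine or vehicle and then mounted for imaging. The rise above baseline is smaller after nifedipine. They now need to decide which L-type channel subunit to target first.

A Ca²⁺ baseline recorded in nifedipine may already contain a response, because the drug alone can raise cytosolic Ca²⁺ in some fibroblasts. An elevated starting level or depleted stores can then shrink the bradykinin response without any channel block. Evidence for this effect is limited, so test your own culture before choosing a subunit.

First apply about 50 mM KCl, replacing equimolar NaCl, followed by bradykinin. Cells that answer only to bradykinin are unlikely to use L-type channels.

If depolarisation evokes entry, image fresh coverslips for two minutes without drug and throughout five to ten minutes in light-protected 1 µM nifedipine. Treat vehicle controls identically. For each cell calculate ΔR = R − R₀, the background-corrected 340/380 ratio minus its pre-drug mean. A rise beyond vehicle and noise disqualifies nifedipine, so substitute a structurally unrelated blocker, also tested alone.

Proceed to silencing when a blocker that is silent alone reduces both the potassium and bradykinin responses across coverslips. Otherwise, examine store-operated and TRP channels by Ca²⁺ removal and add-back.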